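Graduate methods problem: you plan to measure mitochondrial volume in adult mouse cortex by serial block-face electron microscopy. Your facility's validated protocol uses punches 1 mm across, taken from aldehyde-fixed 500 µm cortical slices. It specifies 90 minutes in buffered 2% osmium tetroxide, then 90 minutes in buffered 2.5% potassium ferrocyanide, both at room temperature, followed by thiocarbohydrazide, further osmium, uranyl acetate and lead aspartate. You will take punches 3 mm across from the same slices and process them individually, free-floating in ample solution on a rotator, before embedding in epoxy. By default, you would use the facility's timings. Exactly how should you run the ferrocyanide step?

The facility's timing will transfer if ferrocyanide travels about the same distance, meets tissue osmicated to the same degree, and remains in excess. Distance looks the most doubtful. Diffusion time scales with its square, so tripling the path would take about nine times as long, and an incompletely reduced core could have uneven membrane contrast that biases mitochondrial segmentation.

However, both punches are discs 500 µm thick. In each, the centre lies 250 µm from the nearest flat face, whereas the rim is 500 µm away in the small punch and 1,500 µm away in the large one. The shortest path is unchanged, both for ferrocyanide and for the preceding osmium.

The small punch does receive some extra reagent through its rim, so the validated timing might conceivably depend on that contribution. But a staining front advancing from the faces reaches the centre well before one from the rim, which has twice as far to go. Even assuming diffusion several times slower than in water, around 100 µm² per second, the characteristic time over 250 µm is about ten minutes. Reaction with the tissue lengthens this, but gives little reason to expect the centre to depend on supply from the rim.

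Width would matter if a disc lay against the vial or another punch, blocking one face and doubling the path. Individual, free-floating processing on a rotator prevents that. Ninefold more tissue also consumes more reagent, which the ample solution covers. Extending the incubation therefore has no clear benefit and could alter the validated contrast.

The wider punches carry little added risk of uneven staining, so the step should be run as usual: 90 minutes in buffered 2.5% potassium ferrocyanide at room temperature, free-floating on the rotator.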